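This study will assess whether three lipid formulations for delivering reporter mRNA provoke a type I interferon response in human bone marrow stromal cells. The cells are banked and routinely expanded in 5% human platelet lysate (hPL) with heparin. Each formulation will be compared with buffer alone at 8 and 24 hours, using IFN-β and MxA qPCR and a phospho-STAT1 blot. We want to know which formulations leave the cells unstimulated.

The first analysis will establish whether buffer controls are at rest. Platelet lysate can activate interferon signalling, even at 2.5%, so a formulation could look silent against an already stimulated control. This evidence comes from one glioblastoma line and may not extend to stromal cells.

We will split cultures between hPL and heparin-free 10% fetal bovine serum (FBS), provisionally allowing three passages. Unstimulated cells in hPL, FBS, and FBS plus heparin will be compared at equal density at both timepoints, in three independent cultures. Phospho-STAT1 will be read against total STAT1 and a loading control.

For each transcript, ΔCt is target Ct minus reference gene Ct. We will subtract the mean FBS buffer ΔCt to obtain ΔΔCt and report 2^(−ΔΔCt). Giving each medium its own calibrator would erase the baseline difference.

Formulations will be tested in one FBS lot once its baseline is low and stable, added interferon raises phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If both media show equally low baselines and similar responses, hPL may be retained.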